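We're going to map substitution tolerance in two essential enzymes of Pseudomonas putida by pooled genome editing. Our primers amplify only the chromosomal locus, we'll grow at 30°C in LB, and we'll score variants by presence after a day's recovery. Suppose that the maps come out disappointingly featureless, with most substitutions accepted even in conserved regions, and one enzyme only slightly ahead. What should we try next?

Best answer: Many people would blame leftover donor DNA, but your chromosome-specific primers address that. Look instead at the gap between what you score, which is that something exists, and what you claim, which is that it works. Things can look intact until they face their real task, so scores of this kind tend to be generous. A designed protein can be well folded and heat-stable yet bind badly, possibly because its helices are slightly misplaced, and only a binding assay exposes it.

Here the edited cell is the sound-looking protein, and prolonged growth is the binding assay. Your maps could be filled in by cells that will never found a lasting lineage. In E. coli, defective variants of essential genes outlast recovery, probably because spare enzyme capacity cushions them, and drop out at gene-specific rates. If Pseudomonas behaves likewise, both scores are inflated, and the apparent leader may simply be slower to lose its failures.

To find out, expand the same libraries overnight and passage each in triplicate, keeping OD600 at or below 0.5 and carrying about 1,000 edited cells per variant. Sequence at 0, 5, 10 and 15 generations. If I'm right, the missing fraction should rise and then settle, with catalytic substitutions depleted. Redraw both maps at one common generation where both curves have settled, going beyond 15 if needed.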